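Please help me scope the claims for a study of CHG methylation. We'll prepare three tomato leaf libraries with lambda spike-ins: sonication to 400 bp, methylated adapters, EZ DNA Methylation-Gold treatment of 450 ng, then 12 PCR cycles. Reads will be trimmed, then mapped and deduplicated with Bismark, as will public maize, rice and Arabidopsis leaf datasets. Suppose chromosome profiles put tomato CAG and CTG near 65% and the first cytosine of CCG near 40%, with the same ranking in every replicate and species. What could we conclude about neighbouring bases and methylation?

A false ranking that survived the controls could originate in conversion, since an overall lambda figure can conceal sequence preferences and lambda may denature more readily than plant repeats. However, raising a true 40% to an apparent 65% would require about 42% of unmethylated CAG and CTG cytosines to escape conversion while CCG converted normally. Failure with this kit and input is typically around 1% or less. Such a large bias would also be obvious in lambda, and would have to recur in the independent datasets. Selective degradation and twelve PCR cycles may shift absolute percentages, but are similarly poor explanations for the gap.

A step that lambda cannot assess is averaging along chromosomes. If CCG sites fall disproportionately in unmethylated genes, their average will be lower even without an enzyme preference. This could contribute to the gap, although recurrence across genomes with very different repeat content makes it less likely to be the whole explanation. Comparing contexts within the same transposons would size that contribution.

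The supportable conclusion is that CHG methylation depends on the middle base: CAG and CTG are more methylated than the first cytosine of CCG, by about 25 percentage points in tomato leaves, with the ranking conserved in the monocots and dicots examined. Treating CHG as one uniform class therefore hides real structure. Differences in chromomethylase preference or maintenance are plausible causes, but identifying the mechanism would require mutants or biochemical assays.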